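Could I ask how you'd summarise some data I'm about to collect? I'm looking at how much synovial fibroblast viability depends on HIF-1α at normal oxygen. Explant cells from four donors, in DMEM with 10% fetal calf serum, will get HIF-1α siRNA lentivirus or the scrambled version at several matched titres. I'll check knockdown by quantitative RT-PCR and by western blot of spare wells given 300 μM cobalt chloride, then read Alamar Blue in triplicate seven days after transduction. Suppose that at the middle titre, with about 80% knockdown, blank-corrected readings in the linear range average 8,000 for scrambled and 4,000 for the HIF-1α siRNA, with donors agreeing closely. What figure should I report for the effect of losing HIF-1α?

Alamar Blue responds to the reduction of resazurin by living cells, so the signal reflects cell number multiplied by reducing activity per cell. With blanks subtracted and readings in the linear range, 4,000 against 8,000 represents a true halving of that activity per well.

Lentiviral toxicity could lower the signal without any role for HIF-1α. However, the scrambled cells receive the same vector at the same titre, so if HIF-1α were dispensable and the vector were responsible, both would fall together. Explaining this gap would require substantially different toxicity between matched preparations, which is unlikely. A sequence-specific off-target effect is not covered by the scrambled control, and a second sequence would strengthen the attribution, but nothing here points to one.

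HIF-1α also regulates glycolysis, so knockdown could reduce dye conversion per cell. To explain the whole result, each cell would have to lose half its reducing activity while cell number remained unchanged. In oxygenated, serum-fed cultures, with several metabolic routes supplying reductant, a partial contribution is more plausible. Cobalt cannot affect the reading, because it goes only into spare wells to make the protein detectable.

The figure to report is a reduction of about 50% in viability, as measured by Alamar Blue, relative to titre-matched scrambled control, seven days after transduction at normal oxygen and with about 80% knockdown. Calculate the ratio for each donor and give the mean and spread across the four, with the other titres alongside. It should not be scaled up to predict complete loss of HIF-1α, or described as 50% cell death, since slower proliferation also lowers the signal.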